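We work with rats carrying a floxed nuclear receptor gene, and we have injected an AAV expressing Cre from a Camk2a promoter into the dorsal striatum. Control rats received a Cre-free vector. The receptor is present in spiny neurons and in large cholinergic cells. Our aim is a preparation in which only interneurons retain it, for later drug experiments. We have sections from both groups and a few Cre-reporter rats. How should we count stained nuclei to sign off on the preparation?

Your deciding measurement is whether the cholinergic cells still have the receptor. A Camk2a promoter does not guarantee that. Striatal interneurons can transcribe Camk2a, a little Cre can cause permanent deletion, and the mouse BAC Camk2a-iCre line reaches most cholinergic interneurons. That mouse rate cannot be transferred to a virus in rats, so you need your own.

A total count will not answer the question. Cholinergic cells are so rare that losing the receptor from all of them would barely change it.

1. Record the promoter fragment, serotype, dose and survival time, and hold them constant. Define the sampled injection territory in the same way for every animal.
2. In controls, stain the receptor together with choline acetyltransferase (ChAT). Determine the share of ChAT cells that express it, and the share f of receptor-positive cells that are cholinergic.
3. Inject the reporter rats identically. Within the transduced territory, measure r, the share of ChAT cells with the reporter switched on.
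4. Work out the expected loss. The simple remaining fraction, 1 − f × r, requires other expressing cells to be spared. Yours are deliberately targeted, so use 1 − f × r − (1 − f) × s, where s is their recombined fraction. Among cholinergic cells alone, expect 1 − r of the control value.
5. Once the protein has had time to clear, compare receptor-positive nuclei per square millimeter in matched sections, tallying ChAT-positive and ChAT-negative cells separately. Trust these counts over the reporter, because loci differ in efficiency.
6. Compare total ChAT cell density too. Normal density with missing receptor means deletion in surviving cells. A drop points to cell loss or weaker marker expression.

Approve the preparation only if spiny neurons lose the receptor while cholinergic cells retain it. Test any other interneuron class you rely on with its own marker.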